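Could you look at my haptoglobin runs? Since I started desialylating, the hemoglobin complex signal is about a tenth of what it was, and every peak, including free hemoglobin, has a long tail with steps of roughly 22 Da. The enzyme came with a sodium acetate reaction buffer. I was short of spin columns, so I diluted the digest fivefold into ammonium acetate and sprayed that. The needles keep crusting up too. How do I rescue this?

This is sodium carryover from the reaction buffer. The 22 Da steps are sodium replacing protons, which spreads and suppresses the signal, and the salt is also crusting your needles. Fivefold dilution of a typical 50 mM buffer still leaves 10 mM sodium, and you want well below 0.1 mM.

The sample should be recoverable. Without spin columns, dialyze it in a 10 kDa microdialysis cup against at least 1,000 volumes of cold 200 mM ammonium acetate, pH 7, changing the buffer twice and leaving the last change overnight. A 10 or 30 kDa centrifugal filter is faster and also reverses the dilution: use five or six rounds of tenfold dilution and concentration. If you can spare columns, concentrate first and use two in succession.

Add clean hemoglobin afterward where possible, and spray a few micromolar from a fresh, fine needle. Extra collision energy will not remove sodium well and can dissociate the complex.

If the tails disappear but the complex stays weak, check the pH, since the acidic reaction buffer may also have affected the hemoglobin. Then compare treated and mock-treated haptoglobin using fresh hemoglobin before blaming desialylation.

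Next time, try digesting directly in 50 to 100 mM ammonium acetate at pH 5.5 to 6, with one cleanup afterward, as the enzyme stock may contain salt too.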